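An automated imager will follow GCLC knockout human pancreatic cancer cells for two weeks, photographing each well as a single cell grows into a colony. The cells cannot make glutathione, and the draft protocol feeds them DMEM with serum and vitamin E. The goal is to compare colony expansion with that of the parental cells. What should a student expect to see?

**Will vitamin E keep them alive?**
No. Unsupplemented, most such knockouts die within four days by a partly caspase-dependent route that vitamin E does not prevent.

**What will?**
Fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol largely prevents death, though growth remains slower than parental growth.

**What should accompany the run?**
Results differ between labs, so withdraw both supplements from spare wells, with and without 10 µM vitamin E, and stain with propidium iodide at 72–96 hours. Expect no rescue, and image the colonies in glutathione plus β-mercaptoethanol.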